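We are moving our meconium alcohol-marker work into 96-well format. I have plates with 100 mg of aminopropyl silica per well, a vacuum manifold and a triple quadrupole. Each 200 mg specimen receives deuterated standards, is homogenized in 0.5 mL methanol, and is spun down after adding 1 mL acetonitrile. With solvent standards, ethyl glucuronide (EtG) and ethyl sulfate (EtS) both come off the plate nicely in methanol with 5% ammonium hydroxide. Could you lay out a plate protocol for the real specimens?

Make up your ammonia eluent in acetonitrile. It then releases EtS while EtG and the meconium interferences stay bound. In methanol it brings the interferences off with both analytes, which your standards could not show.

Use fresh solutions, with 1 mL per well at each conditioning, wash and elution step.

1. Condition with methanol, then 1% aqueous formic acid. Load, wash with methanol, and dry for 3 minutes.
2. Collect EtS with 5:95 ammonium hydroxide (25% stock)/acetonitrile.
3. Send 1% formic acid in methanol, then methanol, to waste, and dry for 3 minutes. After the ammonia step, this weak acid removes interferences but leaves EtG.
4. Collect EtG in a second plate with 3% formic acid in methanol.
5. Evaporate the plates separately under nitrogen at 50 °C, since wet pooling forms signal-suppressing ammonium formate. Combine each pair of residues in 100 µL of 0.1% aqueous formic acid.

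Evidence across sorbent brands is thin, so first assay every fraction from spiked meconium. Weaken the acid wash if it contains EtG, and calibrate in matrix.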